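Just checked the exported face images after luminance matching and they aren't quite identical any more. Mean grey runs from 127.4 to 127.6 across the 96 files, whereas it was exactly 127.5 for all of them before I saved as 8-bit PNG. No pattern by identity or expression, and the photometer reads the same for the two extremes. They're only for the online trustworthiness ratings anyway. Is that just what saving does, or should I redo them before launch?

That's just what saving does, and you don't need to redo them. An 8-bit PNG stores each pixel as a whole number from 0 to 255, so the fractional values from your matching get rounded and each image's mean shifts slightly. The PNG compression itself is lossless.

- Your whole spread is 0.2 of a grey level, a fifth of the smallest step that a single pixel can take. Nobody will see that, which fits with your photometer readings.
- With no pattern by identity or expression, it can't act as a systematic confound in the trustworthiness ratings.
- Online participants' screens and room lighting will vary by vastly more than this anyway.

For the methods, you could write, "Images were matched for mean grey level (127.5 on a scale of 0 to 255, range 127.4 to 127.6 after 8-bit export)." Upload the PNGs as they are and go ahead with the launch.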